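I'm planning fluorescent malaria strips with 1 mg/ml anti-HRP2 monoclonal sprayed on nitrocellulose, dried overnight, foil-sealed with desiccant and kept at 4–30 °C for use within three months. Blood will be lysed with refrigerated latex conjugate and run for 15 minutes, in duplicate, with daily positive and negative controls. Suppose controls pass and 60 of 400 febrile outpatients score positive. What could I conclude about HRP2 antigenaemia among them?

You could conclude that about 15% of these febrile outpatients had HRP2 antigenaemia detectable by your assay, with a 95% confidence interval of roughly 12–19% if you use them to estimate prevalence in similar patients.

With storage at up to 30 °C, it is natural to wonder whether the strips could deteriorate enough to distort that count. The capture antibody would have to lose a substantial part of its activity, or the membrane would have to change enough to disturb flow or trap latex. Those failures are driven mainly by moisture and prolonged heat. Antibody dried onto nitrocellulose and sealed in foil with desiccant is quite stable, and commercial strips packaged this way commonly have shelf lives of one to two years at similar temperatures. Three months is a modest demand. The latex conjugate, which is more prone to losing activity or aggregating, is refrigerated.

Your controls support the same reading. Appreciable loss of capture activity would weaken the daily positive, while a membrane that had started trapping latex would raise the negative. A strong positive control could hide a slight loss of sensitivity, but little loss is expected under these conditions, and it would affect only samples sitting very near the cutoff. Duplicates also help expose the occasional faulty strip. Storage therefore gives you no reason to discount or adjust the result.

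Antigenaemia is the right term for what you have measured, since HRP2 can persist for weeks after a falciparum infection has cleared. State your cutoff and the agreement between duplicates, and report that HRP2 was detected in 60 of 400 febrile outpatients, or 15%.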